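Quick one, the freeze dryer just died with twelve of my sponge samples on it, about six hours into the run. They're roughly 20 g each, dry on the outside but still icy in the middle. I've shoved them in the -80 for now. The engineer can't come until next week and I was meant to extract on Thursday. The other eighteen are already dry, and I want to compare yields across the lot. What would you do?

I'd leave them at -80 and borrow a freeze dryer, trying chemistry, food science or biology. If the centres stayed icy, the interruption should have done little harm. Move them on dry ice, break them up while frozen and load once the condenser is cold. Allow about 48 hours, then check that the weight holds steady over a few more hours of drying.

If you can't finish by Thursday, wait and extract all thirty together, even if that means after the repair. The twelve will keep for weeks tightly sealed. Store the dry eighteen in the freezer with desiccant, and let them reach room temperature before opening so they don't take up moisture.

If you must start Thursday, do the eighteen then and the twelve later with an identical protocol. Grind and split three of the dry samples, extracting half in each batch to reveal any batch effect. Avoid this if the twelve are mostly from one site or group.

I wouldn't extract them wet or oven dry them, because either can change the yield and spoil your comparison.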